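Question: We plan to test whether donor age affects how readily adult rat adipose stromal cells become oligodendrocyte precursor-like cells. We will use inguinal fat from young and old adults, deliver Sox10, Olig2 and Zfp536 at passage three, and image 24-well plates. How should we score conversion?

Best answer: Any stain you pick will carry a reputation earned in nervous tissue, and markers often lose their exclusivity elsewhere. Immunologists target Ly6G to remove neutrophils, yet in allergic mouse lungs many eosinophils carry it too.

For you, the tempting choice is O4. Sox10 by itself induces O4 and proliferation without full conversion, so you would overcount, and might mistake better growth for better conversion. MBP, MOG, CNPase and O1 are already detectable in untreated cells.

Use myelin-associated glycoprotein (MAG), which the starting cells lack and converting cells express unusually early. Nothing is ready to score before three to four weeks, so fix at four and six. Run vector-only and Sox10-only controls for each age, image whole wells, and report the percentage of cells that are MAG-positive, small-bodied and branched.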